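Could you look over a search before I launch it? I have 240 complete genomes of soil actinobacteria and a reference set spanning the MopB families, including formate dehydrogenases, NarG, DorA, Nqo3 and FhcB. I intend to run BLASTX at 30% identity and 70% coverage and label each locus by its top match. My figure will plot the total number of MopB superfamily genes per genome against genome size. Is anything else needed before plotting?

Your search suits that figure. Top matches can mislead when you count a particular enzyme, because relatives without the metal ligand, such as Nqo3, can receive a catalytic family's name. You are totaling the whole superfamily, however, and Nqo3 and FhcB belong to it. A locus adds one to your total whichever family name it receives. Run BLASTX with your thresholds, merge overlapping matches so that each locus is counted once, and sum the loci in each genome. Then plot those totals against genome size as planned.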